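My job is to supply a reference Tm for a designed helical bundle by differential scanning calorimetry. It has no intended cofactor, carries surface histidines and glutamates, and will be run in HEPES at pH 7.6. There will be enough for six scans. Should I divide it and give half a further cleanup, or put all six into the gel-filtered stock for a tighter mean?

Six scans of one stock would all share its history. Anything acquired during preparation that binds the folded molecule will push every transition upward together. Nobody designed a site into this bundle, but neighbouring histidines and glutamates might make one by accident, and we would congratulate the design for stability borrowed from a metal. I don't know that this happens here, so it needs testing.

I'll divide the stock and make Chelex the cleanup, because stray zinc may raise the Tm even of a protein never meant to bind it. Half the protein and its reference buffer each get an hour with about 50 mg/mL of pre-equilibrated resin. With the resin removed and pH and concentration matched, I'll run three scans per half. If removing zinc causes a drop, adding one equivalent should reverse it. I'll supply the treated value and state the treatment.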